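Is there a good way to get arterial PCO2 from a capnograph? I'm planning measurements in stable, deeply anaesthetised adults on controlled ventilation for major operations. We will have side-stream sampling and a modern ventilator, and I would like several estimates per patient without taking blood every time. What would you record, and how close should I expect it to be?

Nearly everyone starts by taking the displayed end-tidal figure and adding five or so. The direction is right, since gas from unperfused lung dilutes the sample. However, the gap isn't constant. It increases with PaCO2 and becomes very unpredictable above 50 mm Hg.

Change the breath you measure. Make sure the patient is passive and their circulation can stand a brief apnoea. Dial in 10 breaths a minute at an I:E ratio of about 1:2, so expiration lasts 4 seconds. Hold end-inspiration for 10 seconds and read the end of the first breath out, then put the settings back.

On average, none of the underestimate remains, and you read 1–2 mm Hg over the pre-hold arterial value. The reason is unsettled. Gas may mix and alveoli reopen, or accumulating CO2 may just mask continuing dilution, so don't conclude that you've eliminated dead space.

Accuracy isn't established in hypocapnia, unstable circulation, brain injury, obstructive disease or embolism. Take blood in those cases, and whenever a miss of about 8 mm Hg would change management. Otherwise, use the held breath.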